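Soon after a receptor is stimulated, the biosensor Nb37 gathers at the cell membrane, supposedly reporting the signaling protein Gs. Yet it also responds to the related Gq/11 proteins, so receptors that engage both appear to activate more Gs than they do.

Similarly, an antibody against doubly phosphorylated myosin light chain detects, on blots, a mutant bearing one phosphate. It probably seems specific in ordinary samples because that phosphate seldom occurs alone. Both reagents recognize more than their names promise.

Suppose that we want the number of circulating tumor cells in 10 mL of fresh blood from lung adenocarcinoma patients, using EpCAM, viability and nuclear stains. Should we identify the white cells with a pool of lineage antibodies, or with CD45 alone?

Either choice treats a label as proof of identity, and so misassigns anything else that bears it. CD45 corresponds to the sensor and the antibody, except that its positives are discarded, making the error an undercount. Some tumor cells carry CD45, possibly from leukocyte vesicles. A CD45-negative gate may lose roughly 20–40%, though estimates vary widely.

Choose the pool, with CD3, CD14, CD16, CD19, CD20 and CD56 in one channel. Put CD45 in another, solely to subdivide EpCAM-positive cells, and keep both subsets. The rescue is partial, because tumor cells can also carry CD3, CD14 or CD16. Collect lineage-positive, EpCAM-positive events separately, then image and ideally copy-number profile them before counting or discarding any.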